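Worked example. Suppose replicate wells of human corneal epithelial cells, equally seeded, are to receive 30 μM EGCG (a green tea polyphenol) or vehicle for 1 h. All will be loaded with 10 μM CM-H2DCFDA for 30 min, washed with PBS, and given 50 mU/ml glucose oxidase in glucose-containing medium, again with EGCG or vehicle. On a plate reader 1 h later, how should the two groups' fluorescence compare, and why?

Glucose oxidase continuously generates hydrogen peroxide in the medium. The peroxide enters the cells, where iron, haem proteins and peroxidases convert it into the stronger oxidants that turn the trapped probe fluorescent. EGCG scavenges such oxidants, competes with the probe as an electron donor and chelates iron. It can therefore lower the signal without removing much of the peroxide itself.

One concern is that EGCG can autoxidise in culture medium and make peroxide of its own. At 30 μM, it might contribute roughly tens of micromolar over the experiment. By comparison, 50 mU/ml glucose oxidase nominally produces 50 μM per minute. Even if oxygen supply and medium conditions cut that rate tenfold, the enzyme would deliver about 300 μM in an hour. EGCG's contribution could matter in unchallenged cells, but is unlikely to reverse this comparison.

Another concern is that EGCG might quench the fluorescent product and so mimic protection. However, it absorbs mainly near 275 nm, far from the dye's excitation near 495 nm and emission near 525 nm, and its brown oxidation products should absorb little at this concentration and path length. Appreciable collisional quenching would require roughly millimolar concentrations, while static quenching would require tight binding or strong accumulation alongside the dye. Neither is likely to dominate here. Adding EGCG to finished vehicle wells and rereading immediately would reveal any substantial optical effect.

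The EGCG wells should therefore fluoresce less than the vehicle wells, because EGCG intercepts the oxidants and metal-dependent reactions that oxidise the probe. The size of the decrease cannot be fixed from these details. It should be read as reduced intracellular probe oxidation under peroxide stress, since this dye does not measure peroxide concentration directly.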